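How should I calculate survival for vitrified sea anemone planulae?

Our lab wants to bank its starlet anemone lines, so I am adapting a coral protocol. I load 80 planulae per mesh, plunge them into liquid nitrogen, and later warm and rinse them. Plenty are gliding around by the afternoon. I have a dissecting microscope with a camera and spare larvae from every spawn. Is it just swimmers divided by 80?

That works only if each swimmer is one original planula. Vitrified coral larvae can apparently crack into pieces that survive with normal shape and swimming, so one animal may be counted several times. The evidence is thin even in corals, and your anemones may behave differently, but measuring size will help you find out. Don't judge by eye, because a body with a third of the volume is still about 70% as long.

1. Keep recording the number loaded, N, before cooling. Set aside untreated and cryoprotectant-only groups from the same spawn, matched for developmental age.

2. Film 24 hours after warming, since your afternoon swimmers may die overnight.

3. Count as S only normally shaped bodies that travel forward. Leave out anything irregular, stationary or spinning in place, even if its cilia beat.

4. Photograph about 100 randomly chosen swimmers per group, or all if there are fewer, with a stage micrometer. Put each in a shallow well with up to 1 µl of culture water, and flatten the meniscus so it doesn't magnify.

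5. Fit an ellipse to each outline and calculate V = (4/3)πb²c, with b half the major axis and c half the minor. This assumes a flattened spheroid, so for elongated planulae use it only to compare similarly shaped bodies.

6. Compare volume histograms and medians. This is the decisive step. A large drop after vitrification, absent with cryoprotectant alone, suggests splitting. Finding more than 80 bodies strengthens the case, but finding fewer doesn't clear you, because deaths can hide extra pieces.

7. Give 100 × S/N with the treated-to-untreated median volume ratio. If size has dropped, call it swimmer yield, an upper bound on survival.

You could also recount above several cutoffs, such as the controls' fifth volume percentile, or multiply yield by the ratio of mean volumes to estimate swimming tissue recovered. Neither check is validated, and natural size variation prevents a clean cutoff.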